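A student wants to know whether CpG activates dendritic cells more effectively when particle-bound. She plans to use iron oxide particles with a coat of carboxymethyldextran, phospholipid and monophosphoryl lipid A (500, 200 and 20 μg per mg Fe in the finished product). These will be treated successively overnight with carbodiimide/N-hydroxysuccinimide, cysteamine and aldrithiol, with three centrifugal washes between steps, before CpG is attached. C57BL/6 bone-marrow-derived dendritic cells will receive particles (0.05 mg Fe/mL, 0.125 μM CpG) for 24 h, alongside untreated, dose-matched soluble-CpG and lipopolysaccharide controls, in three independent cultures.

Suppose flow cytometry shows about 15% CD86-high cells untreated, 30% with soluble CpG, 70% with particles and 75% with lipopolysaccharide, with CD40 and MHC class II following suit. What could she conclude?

Let's list what the cells receive besides CpG. Iron oxide, carboxymethyldextran and ordinary phospholipid are usually weak stimuli at this dose. Monophosphoryl lipid A, though, is a TLR4 agonist. We have 20 μg per mg Fe at 0.05 mg Fe/mL, so the particle wells get 1 μg/mL, a dose commonly used to mature these cells. The soluble-CpG wells get none.

Could processing have removed or disabled it? The figure describes the finished product, so we have already allowed for the washes. Carbodiimide and N-hydroxysuccinimide mainly activate the dextran carboxyls, and cysteamine and aldrithiol build the linker. Some lipid could be modified or buried, but we would need to lose most of its activity, roughly tenfold to a hundredfold, before ignoring it. These mild steps give us no reason to expect that.

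What about the linker chemistry itself? Leftover reagents should be largely washed away, and residual pyridyl disulfides might cause some thiol stress, but they are unlikely to drive maturation to nearly the lipopolysaccharide level. The lipid A could do that alone or together with CpG.

So she can conclude that the whole formulation activates more strongly than soluble CpG, but not that attaching CpG makes it more effective. We would expect CpG-free particles to reproduce much of the 70%. She should compare identically processed particles without CpG, those particles plus soluble CpG, and the conjugate, over a dose range below saturation. The cleanest test is to make that comparison without the lipid A, or in TLR4-deficient cells.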